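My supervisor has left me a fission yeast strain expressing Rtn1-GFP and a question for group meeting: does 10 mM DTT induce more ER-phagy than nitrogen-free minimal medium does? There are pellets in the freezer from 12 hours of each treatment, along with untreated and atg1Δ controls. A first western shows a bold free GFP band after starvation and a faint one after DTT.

Normally I would rank by the cleaved fraction, but DTT can hinder the vacuolar proteases that release GFP, so the faint band might belong to the stronger inducer. Evidence for that reversal is limited, so I will test it directly. I'll repeat all three conditions in fsc1Δ cells, whose autophagosomes fail to fuse with vacuoles, and count those enclosing membrane rings by electron microscopy in more than 50 cells each. Counts per cell need no proteolysis. They will decide my answer, together with imaging of vacuolar delivery in the original strain.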